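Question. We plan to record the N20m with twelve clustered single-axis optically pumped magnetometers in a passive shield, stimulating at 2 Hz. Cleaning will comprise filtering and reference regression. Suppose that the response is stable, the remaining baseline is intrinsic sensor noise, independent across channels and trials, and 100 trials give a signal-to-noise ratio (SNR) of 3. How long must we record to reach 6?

Model answer. Before buying precision with more repeats, one should ask whether removable shared background sets the noise level. Where it does, even a correction that sacrifices signal can save time. In small magnetometer clusters, homogeneous field correction can halve the response yet raise SNR, by removing strong uniform interference left after regression.

That benefit requires such interference to remain. Here the baseline is just independent sensor noise, so there is no dominant uniform component to remove in exchange for the lost signal. The planned cleaning is adequate.

Ordinary averaging therefore gives the answer. SNR grows with the square root of trial count, so doubling it takes four times as many trials. Collect 400 usable trials, which requires 200 seconds of stimulation at 2 Hz, and process them as planned.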